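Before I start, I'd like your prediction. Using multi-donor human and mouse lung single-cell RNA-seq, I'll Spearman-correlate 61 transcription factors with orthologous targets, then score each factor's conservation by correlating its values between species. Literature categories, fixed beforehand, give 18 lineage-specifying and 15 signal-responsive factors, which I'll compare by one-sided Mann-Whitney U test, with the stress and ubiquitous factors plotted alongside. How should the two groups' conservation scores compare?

Correlations across lung cells are driven mainly by differences between cell types. Lineage factors such as NKX2-1, ERG and SPI1 are restricted to compartments whose expression programmes are similar in human and mouse. Each should therefore have a wide, reproducible range of positive and negative target correlations. Signal-responsive factors are often broadly expressed and controlled by phosphorylation, ligand binding or nuclear entry, so their transcripts track activity poorly. Their profiles should be weaker and more dependent on donor condition.

One possible complication is that tissue dissociation induces immediate-early genes in both species, giving factors such as FOS and JUN high apparent conservation. To erase the difference, this would need to lift much of the signal-responsive group. With stress factors categorized separately, it is more likely to produce a few high scorers. Another is that weak correlations are noisier, which lowers cross-species agreement. That reinforces the expected ordering while limiting its interpretation.

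The lineage-specifying factors should have the higher median conservation score, with some overlap, and the one-sided test of 18 against 15 is likely to be significant. This would show better-conserved co-expression, largely reflecting cell identity, without establishing that signalling factors' regulatory targets have diverged more.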